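The caecum, a pouch of the gut, weighs about three grams in a germ-free mouse, several times its normal mass. Magnetic resonance scanners score a variable share of its contents as fat. A lean germ-free animal can therefore give the same reading as a fatter ordinary one.

Cell biologists meet something similar when they block respiration and estimate maximum glycolysis from acid output. Cells given no sugar still register some acid, probably through measurement error or an unidentified source. In each case, a number bears the name of one contributor while including others.

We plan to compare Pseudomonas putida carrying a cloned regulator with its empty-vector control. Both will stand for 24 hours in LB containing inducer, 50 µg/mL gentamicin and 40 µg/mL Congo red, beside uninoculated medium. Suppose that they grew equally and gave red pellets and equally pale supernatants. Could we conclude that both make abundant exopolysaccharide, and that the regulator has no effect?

Both conclusions treat everything lost from solution as a measure of one substance. If something else contributes, the amount is inflated, and matching totals need not mean matching amounts.

The extra contributor here is a matter of chemistry: gentamicin can precipitate Congo red. That dye joins the pellet and passes for polysaccharide binding, as gut contents pass for fat and unexplained acid for glycolysis. Both strains might make little, or a real difference might be hidden. The uninoculated tube cannot reliably rescue the comparison, because less soluble dye remains to measure and cells may alter how much precipitates.

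Neither conclusion would be safe. Unlike a mouse's caecum, however, this contributor can be left out from the start. Grow the overnights with gentamicin, resuspend them in antibiotic-free LB, and inoculate at OD600 0.05, with no gentamicin in any dye-containing culture or control. Because plasmid loss could also conceal the regulator's effect, disperse the final cultures and compare colony counts on selective and nonselective plates.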